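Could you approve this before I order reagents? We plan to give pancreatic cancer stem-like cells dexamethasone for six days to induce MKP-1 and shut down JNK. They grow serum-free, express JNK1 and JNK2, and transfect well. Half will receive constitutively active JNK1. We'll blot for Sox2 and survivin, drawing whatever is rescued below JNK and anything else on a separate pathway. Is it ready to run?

Your treatment takes away two related enzymes, and your rescue gives back one. Relatives can divide their work, so a replacement may function perfectly while leaving its partner's jobs undone.

Here JNK2 stays inhibited in every treated dish. Rescued Sox2 would look like a positive control, but would vouch only for outputs of JNK1. The limited evidence in these cells ties survivin mainly to JNK2, so your rule would probably remove a real JNK branch from the diagram.

Run the rescue, but treat division of labor as a leading explanation for anything it misses. Add separate JNK1 and JNK2 knockdowns, confirm that each spares the other isoform, and blot both outputs side by side. Also knock down MKP-1 and the glucocorticoid receptor, each in turn, during treatment, and try two distinct JNK inhibitors without dexamethasone.

If survivin falls with both inhibitors and with JNK2 knockdown, and the upstream knockdowns protect it, report that dexamethasone most likely acts through JNK2. Until then, write only that active JNK1 was insufficient to restore it.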